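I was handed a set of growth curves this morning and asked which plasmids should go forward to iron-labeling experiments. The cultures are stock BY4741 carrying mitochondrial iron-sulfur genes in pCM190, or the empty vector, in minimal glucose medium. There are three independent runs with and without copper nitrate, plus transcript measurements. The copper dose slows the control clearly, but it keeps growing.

Could the host be concealing protection? That happens to ferredoxin when Hap1 works, as in W303 or complemented strains, where I would turn to weakened alleles. Missing antioxidant defenses can also wipe out or flip the effect. But these cells are stock BY4741, already Hap1-defective and with those defenses intact, so neither concern applies.

I will analyze the curves as usual. I will calculate ln(2)/doubling time, subtract the empty-vector rate, scale each gain by fold overexpression, and send the plasmids that reproducibly help under copper on for labeling.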